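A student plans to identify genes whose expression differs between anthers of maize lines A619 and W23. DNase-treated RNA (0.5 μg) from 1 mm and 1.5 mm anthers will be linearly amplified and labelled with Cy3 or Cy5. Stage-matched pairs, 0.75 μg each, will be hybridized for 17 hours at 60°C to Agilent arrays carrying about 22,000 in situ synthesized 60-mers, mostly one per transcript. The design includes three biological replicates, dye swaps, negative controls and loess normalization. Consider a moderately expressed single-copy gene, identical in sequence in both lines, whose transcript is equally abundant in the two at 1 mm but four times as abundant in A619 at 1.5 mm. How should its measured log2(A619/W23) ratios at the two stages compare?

It helps to follow one of these transcripts from the anther to the spot. During dissection it sits in a wounded tissue, but with prompt freezing it has little time to change in abundance, and both lines get the same handling. After extraction, the cell can no longer regulate it. It is copied and amplified with an efficiency that depends on its sequence, which is identical in A619 and W23, so the proportion between the lines should survive.

Its labelled copies then spend 17 hours at 60°C encountering probes. Could the ratio reflect that probe's chemistry or those conditions more than the RNA? Probe affinity strongly affects brightness, especially with only one probe per transcript. However, copies from both lines meet the same spot in the same solution and experience the same washes, so affinity cancels in the ratio. A mismatch in one line would break that symmetry, but this gene has none. The dye is the remaining difference, and the swaps and loess normalization deal with it.

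The copies also share the spot with some background and cross-hybridizing RNA, which pulls ratios towards one. To hide a fourfold difference, that signal would have to exceed the gene's own, which is unlikely for a moderately expressed single-copy gene. Background equal to a rough 20% of the W23 signal would only reduce fourfold to 3.5-fold.

You should expect a log2(A619/W23) near 0 at 1 mm and near +2 at 1.5 mm, perhaps slightly compressed. The rise would reflect the real stage-specific difference between the lines.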